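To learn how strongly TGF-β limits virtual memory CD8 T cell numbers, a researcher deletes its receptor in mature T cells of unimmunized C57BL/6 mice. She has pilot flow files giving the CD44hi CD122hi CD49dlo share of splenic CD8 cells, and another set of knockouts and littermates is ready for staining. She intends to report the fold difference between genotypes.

Two populations contribute to that gate, so its frequency is G = V + R, where V is Ly49− virtual memory and R is Ly49+ regulatory cells. TGF-β restrains V but supports R. Deleting its receptor can therefore raise V while lowering R, leaving G deceptively steady.

If f is the gate's Ly49+ share, then R = fG, giving **V = G × (1 − f)**. She should measure f in each mouse with clone 14B11 and compare V between genotypes. Published findings are inconsistent, so she should check that the fractions really move oppositely.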